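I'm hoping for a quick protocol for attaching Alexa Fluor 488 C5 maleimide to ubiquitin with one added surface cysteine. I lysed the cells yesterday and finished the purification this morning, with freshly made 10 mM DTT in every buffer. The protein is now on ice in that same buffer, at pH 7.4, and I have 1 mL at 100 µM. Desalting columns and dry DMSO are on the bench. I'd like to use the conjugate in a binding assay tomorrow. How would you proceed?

The detail that matters is the fresh 10 mM DTT, which has accompanied your protein ever since lysis. Trouble with this chemistry arises when a cysteine variant is stored without reductant and forms a disulfide dimer, sometimes one that TCEP fails to open. Extended labeling then sends dye to lysines. Your day-old preparation has been protected throughout, so you can use the ordinary procedure without screening reductants or adding another reduction.

1. Equilibrate a desalting column in degassed phosphate or HEPES buffer at pH 7.4, with no thiols in it. Dissolve the dye at 10 mM in dry DMSO just before use, and shield it from light.

2. Desalt the protein thoroughly. This step deserves the most care, because you have a hundred times more DTT than protein and it competes for maleimide. Collect the protein peak conservatively, and use a second column if you might have included the small-molecule front.

3. Start the reaction immediately, before the thiol can oxidize. Use a fivefold molar excess of dye. You began with 100 nmol of protein, so full recovery would call for 500 nmol, or 50 µL of dye stock. Scale that to what you recover.

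4. Leave the mixture in the dark for two hours at room temperature.

5. Remove unreacted dye by desalting or size-exclusion chromatography into your assay buffer.

6. Divide the absorbance at 493 nm by 72,000 M⁻¹ cm⁻¹ and the path length in centimeters to obtain dye concentration. Compare that with protein concentration from a protein assay, since ubiquitin absorbs weakly at 280 nm. Expect close to one dye per molecule. If the ratio is low, look first for DTT carryover or spoiled dye.

Keep the conjugate cold and dark, and run your binding assay tomorrow as intended.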